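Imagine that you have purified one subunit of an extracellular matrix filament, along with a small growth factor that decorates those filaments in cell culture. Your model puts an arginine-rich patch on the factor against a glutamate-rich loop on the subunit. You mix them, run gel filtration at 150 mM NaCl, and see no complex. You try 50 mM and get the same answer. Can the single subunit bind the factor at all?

You cannot tell yet, because you may still have ten times too much salt. A filament offers many contacts at once. Your subunit offers one, which salt weakens while the column pulls the partners apart. Such a complex can hold at 5 mM NaCl and mostly vanish at 10.

So dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Add a twofold excess of the factor, wait five minutes on ice, and, if nothing precipitates, run in that same buffer.

Won't free factor stick to the resin? It may, and we accept that, because a high-salt wash recovers it later. Just remember that its disappearance proves nothing. You need both bands eluting together on SDS-PAGE, compared with each protein run alone.

These numbers have a slim basis, so find your own limit at 10, 20, 50 and 150 mM. Low salt also encourages accidental partnerships, so confirm without resin, perhaps by native mass spectrometry in 5 mM ammonium acetate. Even then, relevance in tissue remains a separate question.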